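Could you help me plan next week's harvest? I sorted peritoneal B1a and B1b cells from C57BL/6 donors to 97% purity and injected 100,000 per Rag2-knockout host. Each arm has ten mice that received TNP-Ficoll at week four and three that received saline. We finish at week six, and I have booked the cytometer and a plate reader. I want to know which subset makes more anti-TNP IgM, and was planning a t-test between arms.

Your sera will reflect six weeks of expansion in hosts with no competing lymphocytes. During that time B1a grafts can turn mixed, through CD5 loss or contaminant outgrowth, while B1b grafts generally keep their phenotype. By simple arithmetic, a 3% impurity that expands ten times as much becomes roughly a quarter of the cells. Your t-test could then miss a real difference, even with titers expressed per recovered B cell.

Build the harvest around counting both subsets in each animal.

1. Take serum and a counted lavage under the same mouse number.
2. Define B1 cells as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative. Apply CD5 afterward, using a fluorescence-minus-one control and cells from an intact wild-type mouse to draw the line.
3. Calculate subset number = live lavage cells × subset fraction of live cells. Graph both numbers by arm first. If each arm still matches its sort, your comparison is interpretable.
4. Assay anti-TNP IgM, plus total IgM to confirm functional reconstitution.
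5. Draw one scatterplot of anti-TNP against B1a number and another against B1b number, labeling arms. Compute Spearman coefficients and examine each arm alone, since pooling can manufacture a trend.
6. With ten per arm, you may need to stay descriptive. If enough mice engraft and the counts are not tightly correlated, fit log(anti-TNP IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), then compare b and c.

Titers rising with B1b in both arms would suggest CD5-negative responders. If summed B1 counts do equally well, think of overall engraftment.

Also run a splenic ELISpot and phenotype your saline mice, because activated cells migrate and may lose CD5. Distinguishing conversion from outgrowth would take congenic or allotype-marked donors.

This advice rests on sparse evidence, and findings elsewhere are inconsistent, so let step 3 tell you whether it applies.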